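Any step energetic or catalytic enough to change a molecule may change it in several ways. During electrospray mass spectrometry, bacterial surfactants bearing one sugar can give signals for two-sugar forms, probably because loose sugar joins intact molecules. The analyst then credits the bacterium with the instrument's work. In general, a procedure can itself supply the compounds under study.

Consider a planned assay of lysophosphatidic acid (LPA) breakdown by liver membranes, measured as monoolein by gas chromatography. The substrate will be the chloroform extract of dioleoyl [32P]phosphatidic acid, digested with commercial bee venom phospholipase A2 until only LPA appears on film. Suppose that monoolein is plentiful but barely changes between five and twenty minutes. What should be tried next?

The substrate has already met one biological catalyst before the assay begins, and may carry its byproducts. The digestion corresponds to the ion source, and the membranes to the wrongly credited bacterium. Inherited monoolein would suggest a fast reaction that has already finished. Unlike a source artifact, however, it would really be in the tube, and could be removed.

Bee venom enzyme can indeed generate monoglyceride, probably because it carries phosphatase. This removes the 32P, so the film certifies neither the LPA yield nor the absence of a third lipid. Analyse the substrate without membranes first. If monoolein is present, digest more briefly, purify the LPA by preparative TLC and confirm its purity with primuline. Determine its concentration by phosphate assay before repeating the time course.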